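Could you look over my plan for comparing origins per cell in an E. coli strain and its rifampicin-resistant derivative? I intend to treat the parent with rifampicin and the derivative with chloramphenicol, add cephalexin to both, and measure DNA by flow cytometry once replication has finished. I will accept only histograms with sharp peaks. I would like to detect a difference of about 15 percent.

Your drug changes exactly where your genotype does. In MG1655 and AS19, chloramphenicol yields more chromosomes per cell than rifampicin, sometimes by about a quarter, which exceeds the difference you hope to detect. Sharp peaks offer no protection, as they show only that replication finished.

The gap is not consistent from lab to lab, so measure it in your sensitive parent. Divide three exponential cultures between 300 µg/ml rifampicin and 200 µg/ml chloramphenicol, with 36 µg/ml cephalexin throughout. Leave them at 37 °C for four hours or more, then compare mean chromosome numbers against the scatter among replicates. That tells you how much of an apparent strain difference the drugs alone could create.

Rifampicin would ordinarily be my first choice, but it cannot serve for your derivative. Put both strains through chloramphenicol and cephalexin, and confirm that each gives separate peaks and a qPCR origin-to-terminus ratio close to one. Compare those samples, and report the values as chromosomes per cell after chloramphenicol runout.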